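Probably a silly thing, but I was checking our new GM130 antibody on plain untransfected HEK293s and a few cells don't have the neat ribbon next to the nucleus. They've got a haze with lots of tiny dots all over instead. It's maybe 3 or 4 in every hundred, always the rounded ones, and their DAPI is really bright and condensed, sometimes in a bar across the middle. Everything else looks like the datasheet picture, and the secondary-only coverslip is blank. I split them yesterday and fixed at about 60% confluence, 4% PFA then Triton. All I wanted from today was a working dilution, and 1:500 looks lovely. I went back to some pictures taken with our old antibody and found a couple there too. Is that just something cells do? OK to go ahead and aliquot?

Yes, that's normal, and you can go ahead and aliquot. Those cells are in mitosis. The Golgi ribbon breaks into small clusters and vesicles as a cell divides, giving exactly that GM130 haze with dots, then reassembles in each daughter. The rounding and bright, condensed DAPI fit, and the bar is the chromosomes lined up at metaphase. Three or four per hundred is about right for HEK293s growing the day after a split, and your old antibody showed the same thing.

To finish up:

1. Record 1:500 with the lot number and your PFA and Triton conditions, and save an interphase and a mitotic image for the next person who wonders.
2. Spin the vial briefly and, if the datasheet recommends freezing, make undiluted aliquots of at least 10 µl to limit evaporation and losses to the tube. Stocks in 50% glycerol can usually just stay at minus 20°C.
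3. If you later measure Golgi shape or colocalization, exclude mitotic cells by their DAPI in every condition, so they aren't scored as fragmented Golgi.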